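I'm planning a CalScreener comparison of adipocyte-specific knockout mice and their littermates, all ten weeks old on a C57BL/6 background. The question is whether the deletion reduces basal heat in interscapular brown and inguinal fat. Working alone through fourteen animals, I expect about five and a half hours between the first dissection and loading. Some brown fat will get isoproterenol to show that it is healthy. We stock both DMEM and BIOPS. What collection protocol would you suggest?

Hold every explant in DMEM at 37 °C and load within six hours of starting. This largely preserves basal heat in both depots, as well as brown fat's response to agonist.

The customary ice bucket works against you, because six hours of cold holding lowers basal output in mouse brown and inguinal fat. Leave the BIOPS in the freezer too: expect brown fat iced in it that long to lose about half its baseline. You would be searching for a genetic deficit in tissue already depressed by handling. Your isoproterenol wells would not warn you, since the response stays vigorous and a smaller baseline enlarges the fold change.

Before the first mouse, warm high-glucose DMEM containing GlutaMAX, HEPES and 1% BSA. Alternate genotypes, cutting brown pieces of about 4–22 mg and inguinal pieces of 40–175 mg. Weigh and immerse each immediately.

After mouse fourteen, load everything in DMEM alongside medium-only blanks, equilibrate for 30 minutes and stabilize for 15. Then record, subtract the blanks, and compare knockouts with littermates on absolute heat per gram within each depot.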